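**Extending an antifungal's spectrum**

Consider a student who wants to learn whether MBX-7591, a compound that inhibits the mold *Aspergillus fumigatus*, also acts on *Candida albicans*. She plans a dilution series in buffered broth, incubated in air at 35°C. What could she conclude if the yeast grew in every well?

She could conclude only that it fails in air. Against another yeast, *Cryptococcus neoformans*, MBX-7591 inhibits broth growth in 5% CO2 while doing little in air. This is not established for *Candida*, but the same behavior would make her negative misleading.

She should inoculate two matching plates from one suspension, incubate one in each atmosphere, and report both minimum inhibitory concentrations, read against each plate's drug-free wells. With healthy controls and steady pH, a reproducible fourfold or greater decrease counts as real. She should accept a negative only if both plates give one.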